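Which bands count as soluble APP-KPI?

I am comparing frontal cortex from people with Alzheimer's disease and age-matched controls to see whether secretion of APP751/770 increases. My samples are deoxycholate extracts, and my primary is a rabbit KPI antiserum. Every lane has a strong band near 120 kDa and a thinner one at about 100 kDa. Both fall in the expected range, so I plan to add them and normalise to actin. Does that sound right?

Best answer: Human cortex can yield an anti-KPI band near 100 kDa that antibodies to sAPPα and sAPPβ both fail to recognise. Its identity is unsettled (immature APP and APLP2 are candidates), and adding it could skew your comparison. Few extracts have been examined, so verify this by co-staining yours with cleavage-specific anti-sAPPα and running anti-sAPPβ alongside. Measure just the KPI band matching their upper bands.

Because deoxycholate also solubilises full-length APP, that measurement represents combined APP-KPI forms. Conclude that secretion increases only if a cleavage-specific antibody's upper band increases too.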